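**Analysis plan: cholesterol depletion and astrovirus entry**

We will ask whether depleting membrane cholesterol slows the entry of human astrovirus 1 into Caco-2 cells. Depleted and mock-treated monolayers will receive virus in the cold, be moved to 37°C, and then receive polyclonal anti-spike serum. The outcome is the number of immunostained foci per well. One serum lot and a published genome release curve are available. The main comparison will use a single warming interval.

**Basis for timing.** The interval will come from a pilot with our own virus, cells and serum. Half-escape from serum may take about two hours, although genome release is half complete in roughly three quarters of an hour. Using the release curve as a ceiling could therefore leave too few control foci to detect inhibition.

**Fixed conditions.** Serum will be applied at 1:50 for one hour at 4°C. Any change of lot, dilution, duration or temperature will trigger a new pilot.

**Pilot.** Mock-treated cells will be warmed for 0, 30, 60, 120, 180 and 240 minutes, with matched wells receiving no serum. Serum added at zero must abolish nearly all foci. If it does not, we will examine neutralizing strength and temperature control before proceeding. Sampling will be extended if counts are still increasing, and repeated with earlier points if more than half has escaped by 30 minutes.

**Choice of interval.** The escaped fraction, F, is the count with serum divided by the count without it. Using the times t1 and t2 on either side of F = 0.5, we will calculate:

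Half-time = t1 + (0.5 − F1) × (t2 − t1) / (F2 − F1).

Should the pilot prove infeasible, we will use 120 minutes. This default is provisional, because it rests on few reagents and an uncertain antibody incubation temperature.

**Main comparison.** Both groups will be stopped identically at the chosen time. Each will be normalized to its own no-serum wells, and a lower F after depletion will be read as evidence of slower entry.

**Confirmation and reporting.** Any effect will be followed by time courses using both serum and neutral red photoinactivation. We will compare fold changes in half-time and will not subtract times between assays. Values will be reported as escape from this serum, since true internalization times require chemical or biochemical inactivation of surface virus without antibodies.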